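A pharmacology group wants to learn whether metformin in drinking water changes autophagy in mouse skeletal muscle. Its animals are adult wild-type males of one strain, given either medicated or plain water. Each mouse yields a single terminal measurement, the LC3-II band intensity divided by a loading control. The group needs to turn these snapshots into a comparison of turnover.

Measure the LC3-II gained under colchicine, after establishing that fed control mice gain any. The reasoning follows from a simple balance.

Let LC3-II form at rate P and be degraded at rate D. At steady state P = D, whatever the pool's size, so an untreated band cannot reveal either rate.

Suppose colchicine prevents a fraction b of degradation for time t, leaving formation unchanged. Then, approximately:

Δ = mean(colchicine) − mean(vehicle) ≈ b × D × t.

Given comparable blockade, Δ tracks flux, and the metformin-by-colchicine interaction tests whether flux changes. To obtain Δ, administer 0.4 mg/kg or vehicle intraperitoneally at 0 and 24 hours and sample muscle at 48.

The comparison requires Δ to exceed the noise. In fed mice it ordinarily does, though not in every laboratory, hence the local pilot. A Δ near zero could reflect small b or small D, leaving basal flux undetermined.

Raising b with extra drug is unsafe, as 0.6 mg/kg can prove fatal. Instead, raise turnover by fasting additional groups during treatment, with approval, water and monitoring, for the minimum time that yields accumulation. Their Δ measures induced flux, so also include them when induction is the question.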